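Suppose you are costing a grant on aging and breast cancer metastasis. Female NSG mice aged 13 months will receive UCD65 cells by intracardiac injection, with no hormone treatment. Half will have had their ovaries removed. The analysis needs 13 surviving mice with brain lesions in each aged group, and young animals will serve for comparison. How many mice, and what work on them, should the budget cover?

Begin by costing both aged groups as animals that will develop systemic cancer.

**1. How much disease should the proposal anticipate?**

Expect extracranial growth in essentially all the aged mice and brain lesions in about four fifths, with similar progression whether or not they have ovaries. It is tempting to predict little disease, since estradiol drives UCD65 metastasis in young mice, but that would leave monitoring and care underfunded. Brain disease does advance more slowly than in young supplemented animals, so allow enough cage time.

Fund a three- to four-month pilot without estradiol in aged and young ovariectomized mice. If growth is greater in the aged animals, use their rates. If the young ones equal or surpass them, aging may be unnecessary for growth. If both stay clear, test the cells in young supplemented mice.

**2. How many animals are needed, and in which groups?**

Use N = k/(s × p), where k is the number of affected survivors required, s is survival, and p is incidence among survivors. Age-related deaths take about a third, so the first estimate is 13/(0.65 × 0.8) = 25 per aged group. Losses range from a fifth to a half, and the worse figure would call for 33. Add ovariectomized mice under 12 weeks old, with and without estradiol, so that age and estrogen status can be examined separately.

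**3. Which procedures belong in the budget?**

Each mouse receives 500,000 luciferase-labeled cells in the left ventricle, followed by separate head and body imaging against tumor-free background. Brain lesions are counted blind in one hemisphere, using six sagittal H&E sections, 20 μm thick and 300 μm apart. Finally, request staff time to check every group against humane endpoints for systemic burden, 15% weight loss, neurological deficits, and difficulty eating or drinking.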